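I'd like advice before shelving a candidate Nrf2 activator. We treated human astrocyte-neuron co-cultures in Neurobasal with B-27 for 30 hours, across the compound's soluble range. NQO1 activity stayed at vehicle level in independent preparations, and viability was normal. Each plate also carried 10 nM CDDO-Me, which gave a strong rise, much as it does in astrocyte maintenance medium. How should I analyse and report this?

A flat result can be misleading when the medium has already driven astrocytic Nrf2 to its ceiling, as Advanced DMEM/F12 can. In that case, Keap1-directed reference activators fail too. Your CDDO-Me worked on the same plates in Neurobasal, so these cultures had room to respond. Go ahead with the standard analysis.

Normalize background-corrected NQO1 rates to protein and average the technical wells. Within each preparation, divide each treatment by its vehicle. Summarize the log ratios across preparations, then plot fold induction with confidence intervals against concentration, showing CDDO-Me and viability alongside.

Next, compare the upper confidence limits with the smallest induction you would consider worth pursuing. If they fall below it, shelving the compound is reasonable. If the intervals are too wide to decide, use the observed variance to plan additional independent preparations.

Report that the candidate produced no detectable increase in NQO1 activity at the tested concentrations after 30 hours, in cultures that responded to a reference activator. You have no reason to change the medium.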